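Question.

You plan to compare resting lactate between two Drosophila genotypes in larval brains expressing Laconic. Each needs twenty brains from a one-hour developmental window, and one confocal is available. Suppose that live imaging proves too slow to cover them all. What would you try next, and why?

Model answer. The bottleneck comes from assuming that the signal dies with the specimen. Yet a detector may need only a part that withstands processing. Collagen IV stays prominent in mass spectra after collagenase digestion, probably because its end domains resist the enzyme. Here the sensor might similarly endure, so rejecting preservation could needlessly cost most of the sample.

In adult mushroom bodies, Laconic and Pyronic retain relative resting differences after fixation. Ldh knockdown, for example, raises γ-lobe Laconic YFP/CFP, indicating less lactate. Larval tissue needs validating. I would bathe fresh brains in 40 mM lactate or PBS, then fix them for 35 minutes in ice-cold 4% paraformaldehyde. Lactate should lower the ratio. If it does, I would dissect both genotypes in PBS within the window, fix identically, and image afterward.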